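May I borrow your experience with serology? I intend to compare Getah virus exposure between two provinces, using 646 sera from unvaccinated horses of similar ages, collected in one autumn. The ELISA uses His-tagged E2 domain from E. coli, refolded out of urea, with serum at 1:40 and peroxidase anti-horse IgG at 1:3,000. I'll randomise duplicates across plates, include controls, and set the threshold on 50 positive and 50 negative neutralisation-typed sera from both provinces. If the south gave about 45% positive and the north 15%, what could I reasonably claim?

Let's imagine the provincial gap proved false although every plate control passed, and work backwards. We would suspect the antigen, since refolded E2 may lack native epitopes and carry E. coli proteins that horse antibodies recognise. Plate controls would miss that, but our 100 neutralisation-typed sera test it directly. Lost epitopes would appear as missed positives, and unrelated binding as reactive negatives.

How large would the error need to be? If sensitivity and specificity were both 90% in each province, our readings would correct to roughly 44% and 6%, so shared error actually narrows the observed gap. To invent it, we would need about a third of unexposed southern horses to react falsely, over and above the northern rate. With around 25 southern negatives, we would hardly overlook that.

Could something fool the reference test too? A related alphavirus circulating only in the south might cross-neutralise. However, it would have to infect roughly 30% of horses there and react well in both assays, which is unlikely without local evidence of such a virus.

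So, provided the panel separates well, we can claim that past Getah exposure is substantially more common among the sampled southern horses. Apparent seroprevalence is threefold higher, a difference of 30 percentage points, with a rough 95% interval of 23 to 37 for equal groups, wider with farm clustering. We should report sensitivity, specificity and corrected prevalences alongside it, and describe the result as accumulated exposure, since IgG does not date the infections.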